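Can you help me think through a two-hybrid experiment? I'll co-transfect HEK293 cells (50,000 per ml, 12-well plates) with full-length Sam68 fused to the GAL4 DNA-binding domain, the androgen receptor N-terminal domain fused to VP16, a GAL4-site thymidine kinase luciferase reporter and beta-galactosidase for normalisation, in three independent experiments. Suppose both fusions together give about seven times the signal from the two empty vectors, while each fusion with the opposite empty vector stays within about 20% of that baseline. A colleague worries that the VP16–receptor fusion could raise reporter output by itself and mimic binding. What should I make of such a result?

In this assay, the GAL4 fusion places Sam68 on the reporter's promoter. VP16 is a strong activation domain, but it needs to be brought to DNA to work efficiently. The androgen receptor's N-terminal domain has activation activity of its own, but it lacks the receptor's DNA-binding domain, so the prey fusion has no obvious way to reach the GAL4 sites unless the bait recruits it.

Your colleague's explanation would require the VP16–receptor fusion to stimulate the reporter anyway, for instance through the thymidine kinase promoter or by binding the GAL4 domain itself. It could also inflate the ratio by suppressing beta-galactosidase expression. Each of those effects would appear when that fusion is paired with the empty GAL4 vector, since those wells contain the same prey, reporter and normalisation plasmid. You have that control, and it stays within about 20% of baseline. The reciprocal control shows that GAL4–Sam68 does not appreciably activate the reporter or recruit VP16 alone.

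The sizes are far apart. If each fusion independently raised the signal by the full 20%, together they would give roughly 1.4 times baseline, whether the effects added or multiplied. You see about seven times baseline, and only when both Sam68 and the receptor fragment are present.

Present the normalised values for all four combinations, showing the three independent experiments, so that readers can see this directly. The result is a clear two-hybrid positive that self-activation does not explain. It supports an association, either direct or within a complex, between Sam68 and the androgen receptor's N-terminal domain in HEK293 cells, with that domain being sufficient for the association.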